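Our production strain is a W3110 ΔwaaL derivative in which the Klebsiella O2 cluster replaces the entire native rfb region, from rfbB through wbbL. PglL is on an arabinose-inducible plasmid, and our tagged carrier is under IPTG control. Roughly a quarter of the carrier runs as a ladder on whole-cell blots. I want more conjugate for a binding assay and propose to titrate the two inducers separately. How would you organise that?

Your titration is the right next experiment. I would consider host surgery first for a poorly converting K-12 strain that still carried wbbH through wbbL, since that remnant can impede glycosylation even after waaL is removed. Your integration replaced the whole region, including that block, so you can proceed with ordinary optimisation.

1. Validate the readout. The ladder should bind O2 antiserum and be missing from a strain with an empty vector in place of PglL. Use a dilution series to find a loading that avoids saturation.

2. Set up a grid of three arabinose concentrations and three IPTG concentrations. Reasonable starting values are 0.002%, 0.02% and 0.2% arabinose against 0.05, 0.2 and 1 mM IPTG. Include your present condition, and avoid glucose, which represses the arabinose promoter.

3. Induce at OD600 0.6-0.8 and grow for 10-12 hours at 30 °C. Hold medium and aeration constant and record final density, because too much of a membrane enzyme can impair growth.

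4. Blot equal amounts of cells against the tag. After subtracting background, divide the signal of all glycosylated bands by their sum with the unmodified band. Check PglL abundance too if you can detect it.

5. Repeat the most promising conditions from independent colonies, purify the conjugate and assay its sugar. Choose by sugar per litre of culture. Reducing IPTG may raise the modified percentage merely by reducing the amount of carrier.

6. If extra PglL makes little difference, examine glycan supply. A single chromosomal copy of the cluster may be limiting. Restore WaaL in a test culture and immunostain to confirm synthesis, then see whether stronger cluster expression improves conjugate yield in the production strain.

Once the best condition repeats reliably, use its purified yield to work out how much culture and resin your binding assay requires.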